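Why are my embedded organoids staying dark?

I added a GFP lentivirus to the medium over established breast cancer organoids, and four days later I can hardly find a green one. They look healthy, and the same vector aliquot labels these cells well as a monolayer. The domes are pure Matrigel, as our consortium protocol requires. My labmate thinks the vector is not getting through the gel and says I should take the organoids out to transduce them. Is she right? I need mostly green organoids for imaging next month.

Yes, her explanation fits, and her remedy is the standard one. Set Matrigel allows almost no lentiviral transduction from the overlying medium. Your monolayer result already shows that the vector is active and that these cells can express it.

There is a setting in which assuming a blocked gel would mislead you. When Matrigel is mixed 1:1 with 0.5 wt% alginate microgels before setting, most embedded organoids can be labeled from above, and experience with ordinary domes badly underestimates the yield. Your domes contain only Matrigel, however, and your protocol fixes that choice. The usual expectation applies, so proceed as follows.

1. Release the organoids with cold medium or a cell recovery solution, and wash away as much residual gel as you can.
2. Dissociate them into small clusters or single cells, according to what your line tolerates. This exposes cells that would otherwise be buried inside an organoid.
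3. Incubate the suspension with vector under your approved lentiviral handling procedures. Test a few doses and exposure times on a small scale, and carry a vector-free sample through the same handling.
4. Wash the cells and let them recover for a few days while the reporter appears. Use the vector-free sample to set the fluorescence background and to judge any toxicity.
5. Enrich the labeled cells by sorting for GFP, or by antibiotic selection if your construct has a resistance marker.
6. Embed the selected cells in pure Matrigel for the imaging experiment, and allow time for organoids to re-form.
7. Count both the green organoids and the green cells within them. An organoid can score as positive while many of its cells remain unlabeled.

I would not spend more stock on the intact domes. Getting the cells into direct contact with the vector will make far more difference than adjusting the dose above the gel.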